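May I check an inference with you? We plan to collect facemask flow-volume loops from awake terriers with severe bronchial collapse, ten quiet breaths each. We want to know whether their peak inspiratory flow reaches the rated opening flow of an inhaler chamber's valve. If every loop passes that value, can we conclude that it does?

Loops do have a blind spot in these patients. Plotting by amount moved shrinks any phase that is long but unproductive. Severe collapse can produce a fast exhalation followed by a prolonged trickle, with no scooping, and it takes flow-time and volume-time plots to measure that tail.

For this to mislead you, though, your answer would have to depend on the slow phase. You are asking about the highest flow on the way in. Your terriers may well have expiratory tails, but the inspiratory peak has the same height on either horizontal axis.

So yes, you can draw that conclusion for the breathing you record. Read the peaks from the loops as planned and compare them with the valve's rating.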